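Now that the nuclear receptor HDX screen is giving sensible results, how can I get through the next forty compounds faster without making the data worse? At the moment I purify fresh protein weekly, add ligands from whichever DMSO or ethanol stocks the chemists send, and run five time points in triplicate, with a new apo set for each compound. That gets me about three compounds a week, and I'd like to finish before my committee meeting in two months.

I'd screen all forty at two time points with shared apo controls, then run full time courses only on the most interesting. You currently use 30 injections per compound, or about 90 a week. Two time points in triplicate take six, so ten compounds plus controls fit the same weekly budget. That leaves a week for setup, four for screening and three for follow-up and analysis.

- Choose the two times from your existing data, usually one short and one intermediate or long. Reanalyze your finished compounds using only those, and check that you reach the same conclusions.
- Make one large prep, finish with size exclusion and flash freeze single-use aliquots. Compare thawed with fresh protein, both apo and with a known ligand. If freezing hurts, keep weekly preps and compare compounds against controls from the same prep.
- Standardize the solvent, because shared controls are only valid with a matching vehicle. Ask for 10 mM stocks in DMSO and hold it at the same level, around 1%, in every labeling reaction. Group any ethanol-only compounds with their own control.
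- Run a vehicle set and a reference ligand with each batch of about five compounds. Randomize the order and use the reference to catch drift.
- Keep occupancy high, so that weak binding doesn't masquerade as a different conformation. A five to tenfold excess with 30 to 60 minutes of preincubation usually suits tight binders. For weaker ones, calculate occupancy after dilution and add ligand to the D2O if solubility allows.
- Keep the triplicates and washes. Greasy ligands can carry over in the labeling syringe, so check an apo sample straight after a potent one.

Fix your peptide list now and process each batch as it finishes, since analysis will probably become the bottleneck. Then cluster the protection patterns and give six to eight representative or surprising compounds the full time course for your committee.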